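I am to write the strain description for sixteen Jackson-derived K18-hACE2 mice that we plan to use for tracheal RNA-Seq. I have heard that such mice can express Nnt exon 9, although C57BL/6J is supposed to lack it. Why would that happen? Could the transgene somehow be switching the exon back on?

An exon missing from DNA cannot be switched on. These mice can carry an intact allele, and an entire cohort can express it. The likely explanation, though unproven, is inheritance from the C57BL/6J × SJL/J founders followed by limited backcrossing.

Whatever its origin, I cannot get the genotype from the strain name. I have no verified parents, so I will test all sixteen by a PCR that distinguishes both alleles, alongside known intact and deleted controls. I will describe only the deletion homozygotes as Nnt-deficient and list any carriers with their zygosity.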